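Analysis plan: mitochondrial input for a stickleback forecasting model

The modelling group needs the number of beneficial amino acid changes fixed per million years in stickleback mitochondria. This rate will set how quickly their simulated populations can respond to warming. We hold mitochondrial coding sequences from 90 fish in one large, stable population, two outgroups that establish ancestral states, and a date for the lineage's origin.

A hasty rate could make the forecast too optimistic. Without recombination, sweeps fix mildly harmful mutations. High-frequency polymorphisms record this relaxed constraint, so the customary 15–75% filter tends to credit those fixations to adaptation.

1. We will class unfixed derived variants as low (below 15%), medium (15–75%) or high (above 75%).
2. For each class, we will compute R = PA/(PS + 1) from non-synonymous (A) and synonymous (S) counts. WA and WS will average i × (variants carried by i fish) over every i in the class, including zeros.
3. We will calculate D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all), bootstrapping whole sequences.
4. We will estimate a = kA − kS × R(window), where k counts fixed changes.

Clearly positive D1 with positive medium-window a suggests hitchhiking, so we will retain everything unfixed from 15% upward. Near-zero D1, negative D2 and positive D3 indicate competing beneficial mutations, favouring 15–75%. Strongly negative D2 with non-positive D3 overrides D1 and indicates background selection, where both windows can underestimate heavily.

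The modellers will receive both estimates divided by lineage age, with our preference explained.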